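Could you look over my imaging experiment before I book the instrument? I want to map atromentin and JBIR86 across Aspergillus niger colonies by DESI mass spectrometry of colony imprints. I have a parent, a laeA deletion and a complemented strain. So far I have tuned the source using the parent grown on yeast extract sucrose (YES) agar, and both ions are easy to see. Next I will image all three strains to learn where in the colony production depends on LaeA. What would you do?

An ion image records what a colony made on the agar beneath it, so it reflects nutrition as well as genotype. On YES, A. niger makes atromentin, JBIR86 and asperrubrol even without LaeA, for reasons still unknown. On Czapek yeast autolysate (CYA) agar, all three require it. Your deletion could therefore give bright images on YES that conceal the dependence you want to map.

1. Move the main comparison to CYA. Seven days in darkness at 25 °C is a reasonable starting point.
2. Confirm that parent imprints still give both ions.
3. Image replicate colonies of all three strains with identical settings and intensity scales. Look for signal that vanishes with deletion and returns with complementation.
4. Measure agar pH. The deletion acidifies poorly, so repeat at controlled pH if the strains differ.
5. Spend any spare time on a matching YES set. The bypass is documented in a single lineage, and this checks yours.

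Label each image with its medium, and interpret the two sets separately.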